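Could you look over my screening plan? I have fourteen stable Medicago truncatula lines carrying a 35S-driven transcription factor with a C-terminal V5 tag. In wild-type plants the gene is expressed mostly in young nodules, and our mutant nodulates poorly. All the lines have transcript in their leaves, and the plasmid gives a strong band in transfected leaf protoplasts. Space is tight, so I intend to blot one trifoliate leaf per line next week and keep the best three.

A quick leaf screen could label your useful lines as failures. A transcription factor can be made in leaves and destroyed there fast enough to leave no band, while building up where its native gene operates. Your protoplast result doesn't exclude this, because a heavy plasmid dose can probably outrun degradation. Stronger buffers and inhibitors in the mortar won't help with protein the plant has already removed.

The most valuable change is to include nodules. Here is how I would proceed.

1. Find the nodule age at which the native transcript peaks, using your existing data or wild-type qPCR.
2. Inoculate transgene-positive plants and nontransgenic controls together. Grow spare positive siblings for seed, since you will be uprooting the sampled plants.
3. From a few lines, blot young nodules beside leaves at equal protein loading. Include both organs from the controls, plus your transfected protoplast extract to show that detection works.
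4. If a line has transcript but no band, make protoplasts from its own leaves. Divide the living cells between 50 µM MG132 and the same volume of DMSO, and extract at zero, two and four hours. A band that emerges only with the inhibitor suggests that the line makes the protein and the proteasome removes it.
5. Compare all fourteen at one stage in the organ that gave dependable bands. Hold on to any line whose only fault is a negative leaf.
6. Test function by complementing your mutant or comparing with an untagged construct. A tag can reduce activity, and the darkest band need not give the strongest phenotype.

The support for this tissue effect is qualitative and narrow, and your factor may behave differently. Step 3 will tell you. If it shows the protein reliably in leaves, use them and save yourself the digging.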